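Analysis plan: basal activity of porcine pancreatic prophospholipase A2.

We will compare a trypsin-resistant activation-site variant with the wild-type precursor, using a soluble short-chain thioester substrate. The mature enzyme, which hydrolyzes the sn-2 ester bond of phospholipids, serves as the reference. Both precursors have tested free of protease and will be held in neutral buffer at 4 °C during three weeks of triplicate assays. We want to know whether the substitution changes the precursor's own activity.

Storage can inflate a precursor's apparent activity when its active form is able to activate more precursor. Single-chain urokinase appears to behave this way even with a plasmin-resistant activation site, which is the reason for storing it with benzamidine and removing the inhibitor just before use.

Here the mature enzyme is a lipid esterase. Activation requires cutting a peptide bond, which it cannot do, so a trace of mature enzyme cannot generate more. We will therefore refrigerate the stocks as planned and assay them directly, with no storage inhibitor or daily column step.

For each session, we will fit the initial linear part of every progress curve, subtract the substrate-only blank and divide by protein concentration. Each precursor's specific activity will be expressed as a percentage of the mature reference measured that day at the same substrate concentration.

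We will average technical replicates, compare variant and wild type within sessions, and report the difference with its confidence interval. Any precursor that cannot be distinguished from the blank will be assigned an upper limit.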